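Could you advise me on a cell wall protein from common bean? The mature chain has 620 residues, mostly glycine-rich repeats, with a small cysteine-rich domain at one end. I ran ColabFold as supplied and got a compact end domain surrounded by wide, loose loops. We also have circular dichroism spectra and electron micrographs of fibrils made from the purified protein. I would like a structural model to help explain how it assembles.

First find out whether AlphaFold2 had any alignment information for those loops. The default MMseqs2 search can leave low-complexity repeats nearly empty, probably by suppressing matches with biased composition, and such regions tend to come out as coil. Jackhmmer sometimes finds hundreds of times more sequences, enough to produce a consistent candidate fold.

1. Open your existing alignment and plot the number of non-gap sequences at every residue. If the repeats are already deeply covered, expect little from a new search. If only the end domain is covered, continue.
2. Keep all 620 residues together, since splitting is needed only above about 1,000. Leave the repeats unmasked, because masking discards the information you are after.
3. Run Jackhmmer against UniRef90, small BFD and MGnify, and merge the hits. This is the change that matters most.
4. Begin by requiring 50% query coverage and 20% identity. These are workable values that have not been optimised. Reduce the coverage cutoff if it removes relatives of your small domain.
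5. Overlay the two depth plots and confirm that the gain lies in the repeats.
6. Predict five models from the new alignment with eight ensemble passes, which resample the alignment and are separate from recycles. Relax the models with Amber.
7. Compare topology between models, independent runs and any separate repeat blocks. Report depth and pLDDT by domain for both searches.

If one fold keeps replacing the loops, retain it as an alignment-dependent hypothesis, even at a pLDDT around 50, without trusting atomic positions. Support for this procedure is narrow, the added hits may share only composition, and AlphaFold2 can invent solenoids.

Compare the model's dimensions with your micrographs, then seek diffraction or solid-state NMR data on the fibrils. Your circular dichroism cannot settle the question, since polyglycine-II and polyproline-II conformations can resemble disorder.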